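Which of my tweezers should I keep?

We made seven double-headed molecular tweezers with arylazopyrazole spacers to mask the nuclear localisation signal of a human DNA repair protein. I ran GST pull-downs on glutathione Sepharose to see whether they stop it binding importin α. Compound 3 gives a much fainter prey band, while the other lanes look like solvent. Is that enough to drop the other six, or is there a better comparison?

Best answer: Tweezers like these can bind the Sepharose itself, so an unchanged band may conceal a real inhibitor. Compound 3 might just be the least sticky.

Keep all seven and compare them by fluorescence anisotropy. Preincubate about 50 nM of dye-labelled signal peptide with 20 µM compound, then titrate in importin while holding both concentrations constant. Do not form the complex first, since displacement may fail. Fit each curve with the quadratic binding equation and divide its apparent KD by the solvent-only KD. Keep whichever gives the largest reproducible increase.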